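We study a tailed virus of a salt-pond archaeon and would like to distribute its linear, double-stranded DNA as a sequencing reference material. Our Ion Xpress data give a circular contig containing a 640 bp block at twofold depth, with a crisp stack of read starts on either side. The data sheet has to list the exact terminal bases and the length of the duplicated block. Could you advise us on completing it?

Exact values will require run-off Sanger sequencing of both ends. In phage libraries made this way, a crisp stack can sit roughly 75 bp inside one terminus even though the other is accurate. Underrepresented terminal DNA also pulls the depth boundary inward, so agreement between the two offers no protection. The evidence is sparse and comes from phages, but your DNA went through the same preparation and should be checked.

1. Choose an outward-facing primer within the block for each side, 150–250 bp from its stack.
2. Sequence unamplified virion DNA, continuing well past the expected stop.
3. Locate the untemplated A where peak heights fall by about half, showing that one of the two copies has ended. Assign the terminus to the base before it.
4. Count the repeat inclusively between the confirmed positions.

Any interim sheet should describe 640 bp as a likely minimum and both coordinates as approximate, with either possibly about 75 bp further out. Do not present that distance as a tolerance, because a larger shortfall has not been ruled out.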